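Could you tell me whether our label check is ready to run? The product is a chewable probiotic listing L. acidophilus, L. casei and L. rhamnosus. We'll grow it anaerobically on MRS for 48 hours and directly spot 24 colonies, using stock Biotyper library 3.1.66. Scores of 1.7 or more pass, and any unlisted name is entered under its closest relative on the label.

Look again at the last rule, which assumes that a classifier's errors follow kinship. Among organisms with similar fingerprints they need not, probably because sample quality and strain coverage also sway the ranking. Your rule would turn every L. zeae call into L. casei, so you could certify an ingredient that you never recovered.

With this library and preparation, a probiotic colony matching L. zeae at 1.7–2.0 is most likely L. rhamnosus. Its thirteen library entries don't guarantee a correct match.

Change the rule before you start. Hold those colonies as unresolved, respot with 70% formic acid, and make your first PCR an L. rhamnosus assay that excludes L. zeae and L. casei. Run those two and L. paracasei as negative controls, alongside a known L. rhamnosus. The evidence for this tendency is narrow, so rename a positive only when a second, independent assay agrees.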